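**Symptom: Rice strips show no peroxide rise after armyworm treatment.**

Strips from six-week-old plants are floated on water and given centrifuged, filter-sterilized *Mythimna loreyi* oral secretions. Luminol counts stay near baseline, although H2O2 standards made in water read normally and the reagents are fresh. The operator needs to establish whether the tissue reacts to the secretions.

**Likely cause:** The secretions suppress the light-producing reaction, even when diluted 500-fold, so a real burst can go unseen. Standards in water cannot reveal this. The inhibitor appears to be small, so spinning and filtering leave it in place.

**Remedy:** Dialyze the secretions in 3.5 kDa cut-off tubing against several changes of cold water. Treat rested strips with the tubing's contents at 1:100 final. Take a baseline, then sample near one, three and five hours, including water controls.

**Caution:** Heat is unlikely to restore the signal, and extra dilution reduces elicitor and inhibitor together.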